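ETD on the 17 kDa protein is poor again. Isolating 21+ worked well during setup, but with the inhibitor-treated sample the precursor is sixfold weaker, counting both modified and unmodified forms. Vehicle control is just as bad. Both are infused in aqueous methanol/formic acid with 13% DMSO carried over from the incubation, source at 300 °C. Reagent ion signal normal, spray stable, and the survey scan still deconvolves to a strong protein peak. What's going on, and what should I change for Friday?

The DMSO is most likely lowering the charge, leaving little at 21+. That fits the equally poor vehicle control and strong deconvolved peak. In a heated source, 13% can take two or three charges off even an acid-unfolded protein. DMSO raises charge on some setups, so overlay the raw survey scans with the setup spectrum to confirm where the envelope went.

For Friday:

- Remove the DMSO with a desalting spin column or C4 tip, flush the line, then spray in your setup solvent. This should restore the higher charge that ETD needs. Test on the vehicle first, and check that the modification survives.
- If cleanup is impractical, isolate the strongest high charge state of the modified form at 13% DMSO, probably 18+ or 19+. Retune the reaction time, lengthening it for lower charge.
- If the precursor is still weak, increase the injection time and average more scans. For lower charge states, add gentle supplemental activation.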